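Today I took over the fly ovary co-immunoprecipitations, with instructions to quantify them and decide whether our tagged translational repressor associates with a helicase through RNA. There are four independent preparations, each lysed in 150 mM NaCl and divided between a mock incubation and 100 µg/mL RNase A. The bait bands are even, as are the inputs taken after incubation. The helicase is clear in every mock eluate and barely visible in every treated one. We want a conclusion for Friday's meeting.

The helicase comes off with RNase in ordinary salt, and that decides how much work is needed. Repressed mRNAs can sit in compact particles that exclude the enzyme, making an RNA-linked partner appear protein-bound. Had the band persisted, I would have set up digests at 450 and 600 mM NaCl with a mock for each before interpreting it. Here the link is plainly within the enzyme's reach, so those tubes are unnecessary.

I will analyze the existing blots in the normal way. After checking for saturation and subtracting background, I will calculate helicase/bait for each eluate and divide each treated value by its own mock. The even bait bands rule out a failed pull-down, and the steady inputs argue against degradation of the helicase.

Friday's slide will show one blot and all four retention values. It will say that the association is RNA-dependent under these conditions, consistent with an accessible RNA bridge. I will leave open which transcripts are involved, since these blots cannot identify them.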